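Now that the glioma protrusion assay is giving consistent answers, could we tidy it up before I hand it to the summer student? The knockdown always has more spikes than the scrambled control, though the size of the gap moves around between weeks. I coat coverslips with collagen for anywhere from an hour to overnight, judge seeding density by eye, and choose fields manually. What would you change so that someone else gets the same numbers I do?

The most valuable change is to blind the samples and choose fields by rule, since manual selection can both inflate the gap and vary between people. Density and coating are the next likely sources of drift. I'd write these into a one-page protocol:

- Have someone code the coverslips, then image ten preset positions, finding cells by DAPI. Score every isolated, intact, nonmitotic cell, aiming for 50 per condition.
- Count the cells, starting around 5,000 per cm² or whatever matches your good weeks.
- Coat overnight at 4°C with one collagen lot at your usual concentration (50 µg/mL is typical).
- Keep the intervals from knockdown to plating to fixation constant, and check knockdown each run, because its depth may explain the changing gap.
- Define a spike, for example as a thin actin projection over 1 µm long, and save annotated examples with the microscope settings.

Run this version once yourself, then have the student score 20 of your images blind until you agree within about 10 to 15%. Follow that with one experiment side by side.

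Some weekly variation will remain, so always process both conditions together and treat each experiment as one paired replicate. If the student's effect falls within your own range, the handover has worked.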